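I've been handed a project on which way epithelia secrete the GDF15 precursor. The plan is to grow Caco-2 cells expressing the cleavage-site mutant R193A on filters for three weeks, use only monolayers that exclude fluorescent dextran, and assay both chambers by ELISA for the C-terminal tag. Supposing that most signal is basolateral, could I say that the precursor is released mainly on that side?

Most people would worry about leaky monolayers, but the dextran criterion covers that.

What bothers me is that I'd identify a molecule by trusting that its alternative can't form. Processes declared shut often continue enough to supply a signal. In neural tracing, cells meant to lack a tracer's receptor can make enough to admit it, apparently without enough tag to stain, and then pass for real inputs.

My impostor would be cleaved GDF15, which keeps the tag. I'd overcount precursor, and might assign it the mature protein's destination.

So no, I couldn't say that. R193A holds up in SW480, yet Caco-2 makes mature-sized protein from it, possibly by cutting at a second motif at residues 209–212.

I'll scan the whole precursor for backup sites, then run reducing blots of both chambers for empty vector, wild type and mutant, with SW480 mutant medium as a reference. I'll quantify 35–40 kDa precursor separately from the 12–15 kDa product. Unless that product is negligible, I'll need another validated line or construct before the ELISA can stand for precursor.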